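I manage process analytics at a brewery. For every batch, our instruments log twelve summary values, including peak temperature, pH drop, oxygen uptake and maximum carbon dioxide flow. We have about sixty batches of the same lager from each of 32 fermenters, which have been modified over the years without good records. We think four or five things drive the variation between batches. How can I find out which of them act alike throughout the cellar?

The undocumented modifications matter most, because your fermenters probably form a few unknown families, with family-specific patterns layered over cellar-wide ones. Separate PCAs would blend the two kinds and each pick up different noise. Even after the most favorable rotation, a .95 congruence rule can miss exact sharing something like half the time. Fit the vessels together and ask how much fit equal loadings cost.

1. Center and scale every variable within each fermenter. Run what follows with Q = 4 components and again with Q = 5.

2. Describe vessel i in family k by Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. The Q−s columns of C are cellar-wide loadings, and the s columns of Bₖ belong to the family. Keep each vessel's scores Fᵢ uncorrelated with variance one.

3. Given a partition into families, start C from pooled PCA and Bₖ from family residuals. Obtain the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ counts batches. Regress all batches on the cellar-wide scores for C, and each family's batches on its own scores for Bₖ. Repeat until the fit stabilizes.

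4. Reassign vessels to whichever family fits best, refitting until membership settles. Choose the family count at the scree elbow of models with s = Q. Use that partition and 25 random ones as starts, keeping the best.

5. For every s from 0 to Q, compute R(s), the proportion of variance explained. Select the peak of [R(s)−R(s−1)]/[R(s+1)−R(s)]. This is the deciding step, since it shows which components can be equalized cheaply. View the curve as well, because the ratio cannot select complete sharing or none.

6. Rotate the two loading blocks separately and report C.

Confirm that different starts and nearby models tell the same story. Families with similar drivers may appear to share one, and correlations between cellar-wide and family scores lie outside this model.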